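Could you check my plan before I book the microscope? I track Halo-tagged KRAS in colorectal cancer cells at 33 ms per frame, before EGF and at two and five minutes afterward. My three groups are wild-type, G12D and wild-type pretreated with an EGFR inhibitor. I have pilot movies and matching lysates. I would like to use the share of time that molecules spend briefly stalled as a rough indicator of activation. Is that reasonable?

Yes, it is. That reading fails when an inactive mutant clings to a slow upstream activator. After EGF, SOS1 stalls about twice as much as the effector BRAF, which is probably why dominant-negative S17N can stall more than oncogenic KRAS. Your groups contain no such mutant. Your low-activity reference is receptor-inhibited wild-type, so go ahead as planned.

1. Image below one molecule/µm² and keep tracks of at least ten frames.
2. Detect stalls with a 50 nm radius and a five-frame minimum, checking both against your localization precision.
3. Divide stalled time by tracked time, and also report event frequency and zone size.
4. Compare groups at each time point separately. Wild-type can peak at two minutes and be back at baseline by five, while G12D climbs more slowly.

Read more stalling as broadly more activation. Findings vary between labs, so confirm the trend with a GTP-loading pull-down on the lysates you already have.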